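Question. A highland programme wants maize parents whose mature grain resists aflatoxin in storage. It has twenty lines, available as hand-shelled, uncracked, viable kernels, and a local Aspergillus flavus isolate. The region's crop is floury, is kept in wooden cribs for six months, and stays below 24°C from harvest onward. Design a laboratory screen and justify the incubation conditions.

Model answer. Kernel damage can mask resistance, but these samples are uncracked. A subtler issue is that one shared condition can favour particular candidates, as light read trimming suits some sequence assemblers while handicapping another, probably through leftover errors. In maize, resistance measured at 31°C can collapse at 35°C, so a single screen may overrate parents.

That failure matters when grain gets hot, and this crop stays below 24°C. The customary 31°C is therefore suitable, and it separates lines that cooler incubation may leave indistinguishable. Incubate 10 g per flask at 25% moisture for five days at 31°C, with three replicates in each of two runs. Confirm that resistant and susceptible checks separate, and select for low toxin and sporulation.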